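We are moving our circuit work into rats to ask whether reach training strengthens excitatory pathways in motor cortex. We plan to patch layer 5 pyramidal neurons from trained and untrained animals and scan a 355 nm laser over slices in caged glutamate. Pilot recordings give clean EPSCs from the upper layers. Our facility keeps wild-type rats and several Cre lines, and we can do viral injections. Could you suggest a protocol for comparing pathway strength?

Silence parvalbumin (PV) interneurons around every flash. Uncaged glutamate makes them fire ahead of excitatory neurons, apparently preventing some of the spikes you need to detect connections. The hidden fraction varies by layer, and a training effect on inhibition could masquerade as rewiring. Voltage clamp cannot recover missing presynaptic spikes, GABA-B antagonists leave fast inhibition intact, and GABA-A antagonists make slices epileptiform.

1. Inject PV-Cre rats with Cre-dependent eNpHR3.0 virus 2–4 weeks before slicing. Expect only 0.5–1 mm of spread, and confirm coverage of your grid in both groups.
2. Prepare room-temperature ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Use a cesium gluconate internal and hold near −60 mV.
3. Begin with 50 mW UV pulses lasting 0.3–0.8 ms. Space sites 100 µm apart, and visit one every 5 seconds in pseudorandom order.
4. Add full-field 593 nm light through a dichroic that reflects yellow and passes UV. Turn it on 7 ms before the flash and off 60 ms after. Use cell-attached recordings to find an intensity that eliminates evoked spikes in labeled PV cells.
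5. Collect maps with and without yellow light from every neuron.
6. Add up EPSC amplitudes with onsets at 3–25 ms, since earlier events are direct responses. Subtract spontaneous rate × mean amplitude × 22 ms.
7. Check near −5 mV that silencing reduces IPSCs beginning at 2–10 ms while largely sparing later ones. The EPSC rate should settle within roughly 10 ms of the flash, and a lingering rise suggests polysynaptic recruitment.
8. Compare training groups using the silenced maps, and give each layer's silenced-to-control ratio.

Support for this approach is thin and comes from mouse somatosensory cortex, so let your own ratios establish the effect in rats. Untransduced PV cells, other interneurons and severed axons mean that you will still underestimate total input.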